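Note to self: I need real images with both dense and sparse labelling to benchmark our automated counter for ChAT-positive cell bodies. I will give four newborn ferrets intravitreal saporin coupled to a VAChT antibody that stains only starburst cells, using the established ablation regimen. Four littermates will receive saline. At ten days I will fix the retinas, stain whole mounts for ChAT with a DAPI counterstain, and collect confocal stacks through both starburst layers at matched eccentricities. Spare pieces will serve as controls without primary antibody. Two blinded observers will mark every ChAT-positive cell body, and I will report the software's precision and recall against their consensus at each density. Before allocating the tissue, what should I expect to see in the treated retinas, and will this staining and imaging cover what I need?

Saporin kills the cells that internalize it, and the starburst cells targeted through VAChT are the same cells I will stain for ChAT. With an established regimen and ten days for it to act, I should find far fewer labelled somata in both the inner nuclear and ganglion cell layers, along with thinner, broken cholinergic bands. I cannot predict the exact loss, and uneven spread from the injection may leave some fields nearly empty and others partly spared. That range suits a benchmark, since I can assign density from the observers' counts. Empty fields give no estimate of recall, but they still expose false detections.

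Would it matter if some remaining ChAT-positive cells were not starburst cells, or if injured survivors had stopped making ChAT? Either would distort a measurement of ablation. My target, though, is every visibly ChAT-positive cell body, and the observers and software will judge identical stacks. Imaging both layers covers the normally placed and displaced populations, while matching eccentricity keeps regional differences in size and spacing small.

The treated tissue may be messier as well as sparser. Dying cells leave fragments, phagocytes can autofluoresce, and only these eyes will have received an antibody that my secondary might recognize. DAPI will help the observers separate nucleated somata from debris, and omitting the primary will reveal fluorescence unrelated to ChAT staining. If the software counts fragments that people reject, that is an error I want the benchmark to catch. It does mean that lower precision would describe performance in real depleted tissue, without proving that spacing alone caused it. Faint survivors may also divide the observers, but blinded consensus is a reasonable reference for such calls.

I am confident of getting dense control fields and substantially sparser treated ones, though less sure how many survivors each stack will hold. The staining and imaging cover what I need. I will allocate the tissue as planned, making sure that some of the spare pieces processed without primary antibody come from treated retinas.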